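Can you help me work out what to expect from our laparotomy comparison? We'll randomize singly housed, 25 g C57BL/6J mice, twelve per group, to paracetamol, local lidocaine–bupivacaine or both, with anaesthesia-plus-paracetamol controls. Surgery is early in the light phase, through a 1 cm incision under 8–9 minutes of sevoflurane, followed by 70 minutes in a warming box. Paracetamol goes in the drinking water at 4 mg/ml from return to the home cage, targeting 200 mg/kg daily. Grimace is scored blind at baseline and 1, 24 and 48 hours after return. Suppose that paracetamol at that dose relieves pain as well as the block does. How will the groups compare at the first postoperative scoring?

What matters at the first scoring is how much of each drug has reached the mouse. The block is given at surgery, but paracetamol only becomes available on return to the cage, one hour before you score.

A 25 g mouse needs 5 mg to reach 200 mg/kg, which is 1.25 ml of your solution. That is achievable over a day, since normal intake is roughly 3–5 ml. However, mice drink mostly in the dark, and yours will be in their resting phase, recovering from anaesthesia and an abdominal incision, with unfamiliar-tasting water. Many will drink nothing in that hour. Even 0.1 ml supplies only 16 mg/kg, far below the roughly 100–200 mg/kg usually given as a single analgesic dose, and it still needs time to be absorbed.

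The block will be about two hours and twenty minutes old. The lidocaine will have largely worn off, but bupivacaine should still provide some wound analgesia, although it may be waning and will not cover visceral pain. Any residual effect of such brief sevoflurane on grimace should be small and shared by all four groups.

Equal efficacy at the target dose therefore won't produce equal scores at this point. To compare the drugs at one hour, give a measured paracetamol dose by injection or mouth around surgery. Starting the medicated water the night before would help, though less reliably, and weighing the bottles would let you check later intake.

As planned, expect the paracetamol-only surgical group to grimace most, because those mice are effectively untreated. The block-only and combination groups should be lower and similar to each other, with the size of the gap depending on how much block remains. The anaesthesia controls should be lowest, near baseline. That pattern would reflect delayed paracetamol intake and would not show that it is the weaker analgesic.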